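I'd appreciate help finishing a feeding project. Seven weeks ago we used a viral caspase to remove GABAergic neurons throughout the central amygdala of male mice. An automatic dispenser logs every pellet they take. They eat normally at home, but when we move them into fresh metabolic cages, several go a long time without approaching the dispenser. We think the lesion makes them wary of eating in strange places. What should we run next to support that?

Repeat the cage move with EEG and video synchronized to the dispenser. Removing these neurons can leave mice epileptic by seven weeks, and entering a new cage appears to bring on seizures. A mouse that is seizing, or suppressed afterward, leaves the same empty pellet log as a wary one, and may eat perfectly well at home.

Fit lesioned and control animals with frontal and parietal skull electrodes and a cerebellar reference, sampling at 1 kHz. After surgical recovery, collect several days of baseline. Keep recording through the move and the whole feeding session, since the delay you want to explain happens there.

Using baseline and control signals to set thresholds, search each delay for spikes and for large discharges that give way to a flattened trace. Report seizure incidence, then present feeding with and without the affected intervals, ending each when the EEG recovers.

Novelty as a trigger rests on informal observation, so compare seizure rates before and after the move. If the mice prove epileptic, even their delays between seizures cannot safely be attributed to wariness.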